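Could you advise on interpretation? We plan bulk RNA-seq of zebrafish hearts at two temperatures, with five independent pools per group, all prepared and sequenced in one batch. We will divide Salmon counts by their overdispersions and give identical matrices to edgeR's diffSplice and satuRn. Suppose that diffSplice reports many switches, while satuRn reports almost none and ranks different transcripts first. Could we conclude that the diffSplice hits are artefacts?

A batch effect would be the usual worry, but all your libraries will be processed together. Look instead at the assumption that identical input makes a comparison fair. If data have been tailored to one method, a second method may disagree simply because the tailoring doesn't suit it.

Your division is tailored to count models such as edgeR's. In satuRn, the response is an isoform's portion of its gene, which unequal divisors alter. This is a plausible, unproven reason why its top ranks can gain false discoveries. Separately, satuRn has little power at five replicates. Your proposed second opinion could thus be both quiet and misordered, and you might discard real temperature responses on its word.

That outcome would not establish artefacts. The evidence comes from mouse-based simulations, however, and other labs report mixed results, so treat this as a suspicion in zebrafish.

Give each method its proper input: raw estimated counts for satuRn, and divided counts for edgeR, limma or DEXSeq. DRIMSeq makes a poor referee, as division barely helps its excess of false discoveries. Keep diffSplice, in edgeR 4.6 or later, as the primary test, since it should combine better power with error control. Check that its t-test P-values are flat away from zero, then settle the disagreement by isoform-specific PCR on several disputed transcripts in fresh pools.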